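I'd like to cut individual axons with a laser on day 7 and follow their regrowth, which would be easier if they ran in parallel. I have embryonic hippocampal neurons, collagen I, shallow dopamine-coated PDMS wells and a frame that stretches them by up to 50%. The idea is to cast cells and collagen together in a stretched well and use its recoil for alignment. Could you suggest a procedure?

The recoil will act on a mixture whose mechanics change by the minute. Early in any such assembly, small pieces are free to swivel in liquid. Later they join into a framework that crumples under compression and probably stresses anything lodged within it.

For you, those pieces are collagen fibrils, with neurons lodged between them. Waiting for a firm gel feels gentle, but release from 50% at that stage kills most of the neurons within three days, despite a reassuring stain at two hours. You would have little left to cut.

Build the procedure around releasing while the gel is partly liquid, when even your frame's full stretch is tolerated. Stretch by 30–40%, at right angles to the direction you want the axons to take. Load ice-cold, neutralized 2.5 mg/ml collagen with 2–4 million cells/ml. Release after about five minutes at room temperature, since at three there are too few fibrils to align. Finish with 30 minutes at 37 °C and add medium. Calibrate the hold for each batch using labelled collagen, and verify survival against an unstretched gel on day 3.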